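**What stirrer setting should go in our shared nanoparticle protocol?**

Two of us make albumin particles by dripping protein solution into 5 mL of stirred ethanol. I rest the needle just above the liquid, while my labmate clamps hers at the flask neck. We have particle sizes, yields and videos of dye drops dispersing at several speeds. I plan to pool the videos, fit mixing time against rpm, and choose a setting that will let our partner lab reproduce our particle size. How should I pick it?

**Best answer**

Fitting against rpm alone assumes that your needle positions are equivalent. A fall of a few centimetres can make mixing roughly five to eight times faster, rivalling a doubling of speed, so your curve could blame the stirrer for differences caused by the clamp. Weak stirring can erase that benefit, which rules out a single correction factor.

Cross three clamped heights, measured from the liquid surface, with three speeds. For each pairing, add one drop of equivalent base to acidified methyl red and thymol blue. Film at least four repeats at 240 frames per second, backlit in a flat-sided water bath. Within a fixed region, time the 95% approach of the standard deviation of normalised green intensity to its average over the last ten frames. Treat differences within replicate scatter as unresolved.

Then check size, polydispersity and yield at promising settings, since hard stirring can cost product. Keep needle bore and flow rate fixed. Your protocol should specify height alongside rpm, vessel, bar and volume. Those ratios rest on one geometry, so your partners should remeasure if their glassware differs.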